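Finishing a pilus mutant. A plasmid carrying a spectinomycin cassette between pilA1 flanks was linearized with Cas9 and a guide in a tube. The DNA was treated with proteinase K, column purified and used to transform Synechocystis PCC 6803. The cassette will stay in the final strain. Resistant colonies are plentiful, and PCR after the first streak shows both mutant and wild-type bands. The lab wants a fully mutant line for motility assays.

Mixed bands arise because recombination initially changes only some of a cell's many chromosomes. When Cas9 expressed inside the cell must eliminate the rest, both leak and induced output matter, favouring Ptrc with riboswitch B. Here Cas9 acted only in a tube, so there is no expression to tune. Segregate as usual.

1. Restreak single colonies on increasing spectinomycin, because selection favours cassette-bearing chromosomes.
2. Repeat PCR each round, since resistance alone does not prove segregation.
3. Freeze the line once the wild-type band stays absent, so that assays start from verified cells.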